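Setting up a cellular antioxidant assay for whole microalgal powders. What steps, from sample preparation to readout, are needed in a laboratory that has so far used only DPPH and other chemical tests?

Use the DCFH-DA assay in HepG2 cells. You'll need a biosafety cabinet, CO2 incubator, inverted microscope, fluorescence plate reader and aseptic training, so borrowing culture facilities is easiest initially.

Gently wash the powder twice in isotonic medium, since residues, possibly growth-medium salts, can harm cells and force needlessly low doses. Assay the washes too, as they're part of the whole product.

Bead-beat the pellet in 70% ethanol, centrifuge, dry the extract and redissolve it, keeping final DMSO below 0.5%. Extract separately with water for phycobiliproteins. First establish doses that retain 90% viability.

Seed 60,000 cells per well in black, clear-bottom 96-well plates. Next day, add extract with 25 µM DCFH-DA for an hour, wash, and add 600 µM AAPH in HBSS. Read every five minutes for an hour at 37 °C (excitation 485 nm, emission 535 nm).

Report the reduction in curve area versus vehicle as quercetin equivalents. Include no-AAPH and no-probe wells, and check whether pigments quench DCF fluorescence.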